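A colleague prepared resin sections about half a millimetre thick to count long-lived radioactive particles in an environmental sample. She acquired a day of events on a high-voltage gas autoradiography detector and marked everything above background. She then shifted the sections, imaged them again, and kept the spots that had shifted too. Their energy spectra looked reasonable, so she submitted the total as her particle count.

The total is not yet supported. Shifting a section reveals faults fixed in the detector, but an air pocket in the resin surface travels just as a grain does. Such pockets can generate weak, nonradioactive spots once thickness exceeds about 100 µm, and their spectra can pass for those of particles. A higher brightness threshold would sacrifice real grains without guaranteeing a clean count.

The essential revision is to examine when the counts arrived, which needs no new measurement. For every spot, however bright, she should distribute the timestamps among about 25 equal time bins and graph the proportion in each. A long-lived source produces a horizontal line with counting scatter. An air pocket tends to strengthen over the first 4–10 hours or so and then hold, which means that trimming the start could disguise it. Dust and electronic artifacts tend to decline. Erratic traces are also suspect. If short-lived nuclides are possible, she should check declining traces for exponential decay at the appropriate half-life.

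Next she should compute χ² = Σ(n − m)²/m, taking n as each bin's raw count and m as their average. Neighbouring bins should be pooled until m is above five. For k bins, the reference is a chi-square distribution with k − 1 degrees of freedom. A spot with very few events stays inconclusive even if it passes.

She should then register the autoradiograph to an electron microscope image. A void beneath a strengthening signal is strong evidence of an artifact. Remaining doubts call for thinning below 100 µm, blowing off dust, and reacquiring, although some real grains will be polished away. Elemental mapping should follow for constant spots, bearing in mind that real sources may be too small for it to detect.

The revised report should state the thickness and list steady sources, likely artifacts, and unresolved spots separately. It should also acknowledge that buried particles are missed, since uranium alphas, for example, emerge only from about the outer 20 µm.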